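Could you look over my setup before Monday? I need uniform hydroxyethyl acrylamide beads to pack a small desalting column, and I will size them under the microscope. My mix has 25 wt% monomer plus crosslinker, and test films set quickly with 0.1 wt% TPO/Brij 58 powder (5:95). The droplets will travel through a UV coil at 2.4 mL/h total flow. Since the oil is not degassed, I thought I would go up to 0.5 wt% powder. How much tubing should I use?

Start with 0.8 mL of illuminated tubing for 20 minutes of exposure, but take the powder down. Even 0.1 wt% carries enough Brij to weaken the oil–water tension and risk jetting, which would give you uneven packing material.

Test films at 0.01, 0.001 and 0.0001 wt%, and pick the lowest that sets dependably. Keep your monomer concentrated and allow at least ten gel times in the coil. Around 0.001 wt% can suffice despite dissolved oxygen, though that is unconfirmed for your monomer. Check sizes and FTIR conversion, and add tubing first if the beads are undercured.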